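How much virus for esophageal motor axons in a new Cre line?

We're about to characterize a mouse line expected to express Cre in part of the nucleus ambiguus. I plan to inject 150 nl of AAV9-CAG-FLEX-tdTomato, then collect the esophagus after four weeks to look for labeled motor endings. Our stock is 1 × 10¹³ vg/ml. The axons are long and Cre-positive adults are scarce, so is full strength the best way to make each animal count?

Start with a tenfold dilution, and check the mice every day until you collect them. AAV delivered to the ventrolateral medulla can cause an abrupt decline two to three weeks later, even in animals that came through surgery well. You could therefore lose scarce mice before their tissue is ready. The warning comes from hands-on experience, and nobody has established that diluting prevents it.

Long axons don't automatically need full strength. At 1 × 10¹² vg/ml, this vector labels fibers as far away as the cardiac ganglia when the tissue is immunostained. Your 150 nl would then contain 1.5 × 10⁸ vg.

Try that in a few Cre-positive animals, including Chat-Cre positive controls to show whether esophageal endings are visible at this dose. Set humane endpoints, log weight, breathing and activity for all four weeks, and stain both medulla and esophagus for tdTomato.

Late illness or missing neurons means you should go lower or try another lot or promoter. Blank tissue from healthy mice means you should inspect the injection site and staining before going higher. With healthy mice and labeled endings, carry on using that lot and dilution.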